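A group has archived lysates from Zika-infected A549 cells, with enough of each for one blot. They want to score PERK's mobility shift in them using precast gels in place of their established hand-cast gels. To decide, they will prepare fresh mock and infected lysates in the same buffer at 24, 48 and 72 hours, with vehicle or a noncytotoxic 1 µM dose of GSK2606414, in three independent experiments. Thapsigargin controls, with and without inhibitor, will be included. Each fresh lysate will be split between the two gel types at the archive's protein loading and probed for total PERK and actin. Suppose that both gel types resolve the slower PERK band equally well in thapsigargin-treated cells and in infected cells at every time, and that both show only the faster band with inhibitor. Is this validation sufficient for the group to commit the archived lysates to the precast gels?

With only one blot per archived sample, the costly failure would be a gel that merges phosphorylated and unphosphorylated PERK, making activation look absent. PERK is large and its shift is modest, so a change in acrylamide percentage or buffer chemistry could do that. Thapsigargin alone would not reassure me, because it drives a strong shift that a mediocre gel might still resolve. Here, though, the precast gels also resolve the shift caused by infection itself, at all three times, in three independent experiments.

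Could the slower band be something other than activated PERK? It collapses into the faster band with a PERK inhibitor, in line with autophosphorylation, and the dose is not killing the cells. GSK2606414 can inhibit other kinases, but the readout is PERK's own mobility, and thapsigargin supplies the expected positive pattern. That leaves little room for a gel artefact or an unrelated band.

I also care whether the test flatters the new gels. Splitting each lysate removes preparation as an explanation for their performance. Using the archive's buffer and protein loading means that salt, detergent and the amount of PERK per lane should be representative, so success has not been bought with cleaner or more generous samples.

The archive is older, of course, and storage can cost a lysate some phosphorylation or intact protein. But that loss would have happened in the tube, and a hand-cast gel could not reverse it. For age to affect this choice, stored lysates would have to run worse specifically on precast gels, and with the same buffer and equal resolution I see no good reason to expect that. Testing it directly would consume irreplaceable samples to address a remote possibility.

I cannot guarantee that every archived lysate has kept well, but I am confident that the gel comparison covers what the group needs to score. The validation is sufficient, and I would commit the archive to the precast gels under the conditions just tested.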